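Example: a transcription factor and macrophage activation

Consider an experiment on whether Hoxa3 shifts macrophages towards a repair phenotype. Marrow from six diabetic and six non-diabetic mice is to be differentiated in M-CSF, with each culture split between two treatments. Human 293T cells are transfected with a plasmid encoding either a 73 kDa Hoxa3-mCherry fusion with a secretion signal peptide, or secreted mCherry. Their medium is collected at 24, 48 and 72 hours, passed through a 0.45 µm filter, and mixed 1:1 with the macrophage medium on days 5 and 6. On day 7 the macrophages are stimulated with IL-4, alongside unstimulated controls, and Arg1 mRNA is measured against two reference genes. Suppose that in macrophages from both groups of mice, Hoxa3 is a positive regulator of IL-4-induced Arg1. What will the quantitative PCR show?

Arg1 mRNA should be higher after IL-4 in cultures given Hoxa3-mCherry medium than in their matched mCherry controls, in both diabetic and non-diabetic mice. Unstimulated cultures should remain low by comparison. The size of the increase need not be equal in the two groups.

IL-4 induces Arg1 through STAT6, and a positive regulator adds to that response. This appears as a lower Arg1 Ct relative to the reference genes, with each cycle representing about a twofold difference. Splitting each culture lets every mouse serve as its own control.

One might doubt that a 73 kDa fusion can get from one cell into another. However, the signal peptide directs it into the secretory pathway, where this size is unremarkable, and it will pass easily through a 0.45 µm filter. Hox homeodomains also contain a basic, cell-penetrating helix that can carry attached protein into cells. Uptake may be inefficient, but a transcription factor is needed only in small amounts, and these cells are dosed on two successive days. Delivery is therefore more likely to limit the size of the rise than to prevent it.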